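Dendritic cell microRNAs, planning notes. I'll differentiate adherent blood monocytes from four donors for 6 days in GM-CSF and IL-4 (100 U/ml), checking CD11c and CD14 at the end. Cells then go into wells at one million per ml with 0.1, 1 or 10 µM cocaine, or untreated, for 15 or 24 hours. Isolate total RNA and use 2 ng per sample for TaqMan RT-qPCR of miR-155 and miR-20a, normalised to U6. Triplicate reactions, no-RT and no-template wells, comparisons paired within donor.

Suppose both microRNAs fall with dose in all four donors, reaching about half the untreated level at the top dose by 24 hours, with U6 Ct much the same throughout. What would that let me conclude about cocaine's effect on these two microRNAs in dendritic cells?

The first question is whether cocaine could lower these microRNAs simply by injuring the cells. It is a local anaesthetic and a weak base that accumulates in acidic compartments, but general membrane damage and cytotoxicity usually require high hundreds of micromolar to millimolar concentrations. The top dose here is roughly a hundredfold below that. Steady U6 is only modest reassurance, since equal RNA input would conceal cell loss, but extensive injury at 10 µM is unlikely, and a viability count would readily confirm this.

The handling and other reagents offer little alternative explanation. Adherence, cytokines and replating can all affect miR-155, but untreated cells from the same donor share them, provided that they are harvested at the same time. Cocaine hydrochloride in aqueous stock adds negligible acid or salt to buffered medium. Contaminating endotoxin would raise miR-155, the opposite of the result supposed. Cocaine does hydrolyse in warm medium, so the doses are starting concentrations and metabolites may contribute, but the effect would still follow from cocaine exposure.

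The remaining concern is the measurement. A halving is about one cycle, which triplicate TaqMan reactions can resolve, and 2 ng is within the assay's working range. Stable U6 at fixed input shows that the normaliser is not creating the fall. Uneven small RNA recovery would have to track dose in all four donors, which is implausible with samples extracted together.

The result would therefore support the conclusion that cocaine lowers mature miR-155 and miR-20a in monocyte-derived dendritic cells in a dose-dependent way, to about half at 10 µM after 24 hours. It would not establish whether transcription, processing or turnover is responsible, whether other microRNAs also fall, or whether dendritic cells in people respond alike. Measuring the primary transcripts and a few unrelated microRNAs would be the natural next step.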